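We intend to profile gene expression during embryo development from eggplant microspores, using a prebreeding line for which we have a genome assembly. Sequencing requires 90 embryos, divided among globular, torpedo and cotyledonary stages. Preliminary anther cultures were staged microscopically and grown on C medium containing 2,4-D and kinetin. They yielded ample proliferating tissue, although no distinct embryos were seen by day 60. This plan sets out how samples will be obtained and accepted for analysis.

Sampling will wait until we have an induction medium that gives embryos in this line. Enlarging or prolonging the present cultures would probably supply only callus, whose expression profile would answer a different question. The line need not be replaced yet, since genotypes that behave this way can become directly embryogenic on another medium.

1. **Compare media.** C medium will be tested against 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Each will receive three replicates of 15 anthers. The second formulation has limited validation, and this comparison will show whether it suits our line.
2. **Standardise the input.** Young donors will supply anthers of the length richest in vacuolate microspores. Buds will spend 24 hours at 4 °C before surface sterilisation, and anthers will be placed concave side down.
3. **Culture.** Plates will have eight days at 35 °C without light, then 25 °C with diffuse light for 16 hours daily. Following induction, they will be subcultured at 15-day intervals on 4.55 g/L R basal preparation with 30 g/L sucrose, 0.1 mg/L kinetin and 8 g/L agar.
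4. **Observe early.** Globular-like structures may arise by day four and later stages within a month. Embryos and callus will be recorded independently. Sections will confirm early identifications, and filament growth will be rejected as somatic.
5. **Verify origin.** Spare cotyledonary embryos will be raised on the MS formulation lacking zeatin riboside. We will assess them by flow cytometry and donor-heterozygous markers, accepting haploids and doubled haploids with less than about 5% heterozygosity.
6. **Size the collection.** Anthers required will equal 90 divided by normal embryos per plated anther, with extra for verification. Albino and abnormal structures will not count.

Expression differences between media will not be ascribed to zeatin riboside alone, because salts, sugar, other hormones and gelling agent also differ.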